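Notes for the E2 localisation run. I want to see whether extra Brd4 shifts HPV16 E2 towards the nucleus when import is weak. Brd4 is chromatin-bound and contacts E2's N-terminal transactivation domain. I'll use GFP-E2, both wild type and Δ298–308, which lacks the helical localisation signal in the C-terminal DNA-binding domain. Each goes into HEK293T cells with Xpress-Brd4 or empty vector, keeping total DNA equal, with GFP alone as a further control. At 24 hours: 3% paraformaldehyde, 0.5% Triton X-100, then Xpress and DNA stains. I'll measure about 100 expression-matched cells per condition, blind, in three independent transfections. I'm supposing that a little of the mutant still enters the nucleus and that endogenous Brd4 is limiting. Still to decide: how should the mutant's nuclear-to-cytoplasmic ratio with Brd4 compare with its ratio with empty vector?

The mutant's nuclear-to-cytoplasmic ratio should be higher with Brd4 than with empty vector. Some mutant still enters the nucleus, and extra chromatin-bound Brd4 should hold more of it there. Retention lowers the free nuclear pool available to leave, so E2 can accumulate even when import is slow.

This would fail if the deletion also destroyed Brd4 binding. Removing residues 298–308 could well disturb the DNA-binding domain, but Brd4 contacts the N-terminal transactivation domain, which folds independently and is separated from the deletion by a long, flexible hinge. That binding surface should remain intact, and tethering through Brd4 does not require E2 to bind DNA itself. Loss of the interaction is therefore unlikely.

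Wild-type E2 should already be mostly nuclear and have less room to shift, while GFP alone should be unaffected. I'll compare expression-matched cells, using Xpress-positive ones for the Brd4 condition, and treat each transfection as a replicate. My prediction remains that Brd4 raises the mutant's ratio, though not necessarily to the wild-type level.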